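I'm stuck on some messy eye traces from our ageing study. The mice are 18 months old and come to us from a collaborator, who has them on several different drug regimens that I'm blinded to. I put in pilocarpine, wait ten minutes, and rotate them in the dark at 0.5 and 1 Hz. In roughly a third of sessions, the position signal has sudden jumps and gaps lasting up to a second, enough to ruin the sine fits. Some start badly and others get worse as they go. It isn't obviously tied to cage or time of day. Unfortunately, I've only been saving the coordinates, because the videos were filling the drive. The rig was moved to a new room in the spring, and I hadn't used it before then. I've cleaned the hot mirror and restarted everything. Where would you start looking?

Start by saving video for the next few sessions, compressed or cropped to the eye, because coordinates alone cannot show what the tracker is losing. My first suspect is a poorly constricted pupil meeting the lids, especially if some regimens oppose pilocarpine.

Meanwhile, plot any logged pupil size and corneal reflection position around the gaps, and sort failures by mouse. Then look for these:

- A large or growing pupil suggests inadequate miosis. Use fresh pilocarpine, allow 15 to 20 minutes, and check the pupil in darkness before starting.
- Drooping lids suggest drowsiness, particularly in sessions that deteriorate. Use shorter runs with a brief sound between them.
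- A smeared or split reflection suggests pooled tears or drying. Wick away excess fluid, or apply saline between runs.
- Consistent failure in one mouse suggests cataract or corneal opacity, both common at 18 months. Try the other eye.
- Gaps at a fixed table position suggest a cable, loose mount or stray infrared light. Rotate an artificial eye to test the rig, and check timestamps for dropped frames.

Ask your collaborator to have someone compare failures against treatment without unblinding you, since drug-related exclusions could bias the study. If pupils stay large, ask whether any regimen blocks pilocarpine's muscarinic receptors, as scopolamine does. Adding brimonidine 0.2%/timolol 0.5% drops in every group may then help by weakening the iris dilator, but pilot this for pupil size and sedation first.

You can probably salvage many existing sessions by masking artefacts and quick phases, then fitting the remaining slow-phase velocity without interpolating across long gaps.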